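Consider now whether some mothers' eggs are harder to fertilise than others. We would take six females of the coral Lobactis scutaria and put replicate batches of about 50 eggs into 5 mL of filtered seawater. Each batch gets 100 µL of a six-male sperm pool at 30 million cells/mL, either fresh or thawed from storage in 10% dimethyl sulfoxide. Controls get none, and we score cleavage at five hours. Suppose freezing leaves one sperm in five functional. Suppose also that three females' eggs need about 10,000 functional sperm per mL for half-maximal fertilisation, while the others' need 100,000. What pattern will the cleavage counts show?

We should see high cleavage in all six females with fresh sperm, but a clear split into two groups with thawed sperm. The three easily fertilised females will stay near 90%, while the other three fall to a little over half. The no-sperm controls should show essentially none.

Adding 100 µL delivers three million sperm into 5.1 mL, or about 590,000 per mL. After freezing, about 120,000 per mL are functional. For a rough estimate, we can take the fertilised fraction as S/(S + K), where S is the functional sperm concentration and K is the half-maximal requirement. Eggs needing 10,000 per mL then give about 98% with fresh sperm and 92% with thawed. Eggs needing 100,000 give about 85% and 54%. Fresh sperm are plentiful enough to hide most of the tenfold difference, whereas thawed sperm put the demanding eggs near their half-maximal point.

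We might wonder whether dimethyl sulfoxide carried in with the thawed sperm contributes to the drop. It is diluted about fiftyfold, however, to 0.2%, which is too little to be expected to impair fertilisation or early cleavage appreciably, and every female's eggs receive the same amount.

Out of 50 healthy eggs, we therefore expect roughly 49 cleaving with fresh sperm and 46 with thawed for the easy females, against 43 and 27 for the harder ones.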